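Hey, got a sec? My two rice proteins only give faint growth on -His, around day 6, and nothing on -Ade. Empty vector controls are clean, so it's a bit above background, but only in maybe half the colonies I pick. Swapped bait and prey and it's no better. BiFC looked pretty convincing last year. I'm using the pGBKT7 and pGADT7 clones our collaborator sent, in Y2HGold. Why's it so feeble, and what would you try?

My best bet is a weak or transient interaction near the detection limit, which would explain the patchy colonies, since plasmid copy number varies. Ade is the tougher reporter, and BiFC traps fleeting contacts, so it can look great regardless.

First, though, find out exactly what your collaborator cloned. Get both plasmids sequenced, check the frame, and run the full protein sequences through DeepTMHMM and TargetP. A membrane span, signal peptide or transit peptide can keep a fusion out of the nucleus or stop it folding, whichever way round you test it. If your clone has one, reclone without it, or use split-ubiquitin if the membrane span might be the binding site. The exception is a lone helix in the last 40 or so residues: test with and without it, since that kind of anchor can work in GAL4 fusions and may be needed for binding.

Next, blot a few growers and non-growers with anti-Myc and anti-HA. If a fusion is scarce or degraded, try individual domains. If both look healthy, weak binding or a missing plant partner or modification becomes likelier.

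Meanwhile, spot tenfold dilutions of six fresh colonies from OD600 0.5 on -Leu/-Trp and -Leu/-Trp/-His without 3-AT, beside both empty vector controls. Pick them from -Leu/-Trp so you aren't selecting for flukes.

If it stays marginal, move to co-IP or split luciferase in rice protoplasts or N. benthamiana. Include a related protein that shouldn't bind, because BiFC plus faint growth isn't yet enough to hang a claim on.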